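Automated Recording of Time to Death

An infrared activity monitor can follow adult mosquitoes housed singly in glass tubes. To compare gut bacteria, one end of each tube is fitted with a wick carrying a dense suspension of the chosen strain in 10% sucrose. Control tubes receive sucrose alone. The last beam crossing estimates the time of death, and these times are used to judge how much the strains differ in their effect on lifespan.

Fit a second wick, holding sterile water, at the opposite end, and refresh it daily. With a single wick, the instrument records the combined effects of infection and water restriction. Controls escape the restriction because plain sucrose supplies clean water. The penalty also varies by strain, from perhaps a few days with a rapid killer to nearly two weeks with an attenuated one, so different strains can appear deceptively alike. These magnitudes are tentative and must be measured afresh in tubes.

Accordingly, assign mosquitoes from one cohort to tubes with and without water for every treatment, including controls. If channels are scarce, give all tubes water. Renew sugar wicks simultaneously, and keep the suspension as the exposed insects' only sugar. Plate guts from spare tubes after one to two days, and again later, since water may lower bacterial loads.

Compute the water effect as median survival with water minus median survival without it. Fit a survival model with a strain-by-water interaction, accounting for monitor and cohort, and present each condition separately.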